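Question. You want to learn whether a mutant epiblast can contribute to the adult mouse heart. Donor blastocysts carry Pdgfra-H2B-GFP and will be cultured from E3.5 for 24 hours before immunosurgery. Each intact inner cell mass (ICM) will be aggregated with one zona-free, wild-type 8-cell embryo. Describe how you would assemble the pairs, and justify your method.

Model answer. The graft has two different sides, and a partner touching only one of them must enclose the whole. In such an arrangement, the starting contact can decide what ends up outside, probably because one polarised cell sheet cannot spread over another.

An ICM of this age has epiblast on one side and polarised primitive endoderm on the other, and it cannot make trophectoderm. Endoderm that points away from the host stays at the surface, where trophectoderm belongs. These embryos implant but fail to reach term, so careless pairing would lose chimaeras and could make the mutation look lethal.

The endoderm must therefore touch the blastomeres, with the epiblast facing away. I would place ICM and host apart in M2 with 300 µg/ml phytohaemagglutinin, find the GFP-positive layer under fluorescence, turn it towards the host and nudge them together until they stick. After rinsing, I would recheck each pair in its KSOM drop and transfer about 24 hours later. A pilot batch stained for CDX2 at 48 hours should show unbroken trophectoderm around all donor cells.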